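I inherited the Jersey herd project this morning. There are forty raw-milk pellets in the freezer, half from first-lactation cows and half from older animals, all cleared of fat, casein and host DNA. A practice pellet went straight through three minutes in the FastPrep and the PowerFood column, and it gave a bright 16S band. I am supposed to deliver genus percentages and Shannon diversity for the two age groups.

That band tells me something broke open, but not which cells. Beads alone can amplify beautifully while leaving Staphylococcus and Streptococcus underrepresented and Shannon diversity lower, probably because some walls survive.

So I need enzymes first. I'll suspend each pellet in 450 µL MBL with 100 U mutanolysin and lysozyme, which I'm fixing at 25 µg/mL final, and shake at 37 °C for half an hour. Next comes 10 µL of 12.5 mg/mL proteinase K, with another half hour at 55 °C. Then I'll heat for ten minutes at 70 °C, beat and run the column.

Do I still want three minutes of beating? More force needn't mean more truth. I'll digest a whole-cell mock containing both those genera, Gram-negatives and Corynebacterium, then try 10 seconds at 4 m/s against six 30-second bursts at 6.5 m/s. The profile nearest the known mixture decides it.

Not every lab sees the enzyme benefit, so I'll split spare milk into digested and undigested replicates and see whether proportions and diversity move beyond replicate scatter.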